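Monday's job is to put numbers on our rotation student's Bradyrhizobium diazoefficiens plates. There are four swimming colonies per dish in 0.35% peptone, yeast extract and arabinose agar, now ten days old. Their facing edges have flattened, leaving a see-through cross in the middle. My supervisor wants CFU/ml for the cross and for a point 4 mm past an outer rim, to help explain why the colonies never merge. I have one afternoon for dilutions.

A quick calculation would give me about 10⁵ CFU/ml at the outer point, potentially a hundredth of the real density. It assumes that the rim matches the turbidity threshold of broth and that numbers drop steeply beyond it. Yet thin agar can mask many cells, and some apparently swim ahead without becoming visible.

I should budget for around 10⁷ CFU/ml there and 10⁸ in the cross. Those are rough values from a single strain, so my own counts must confirm them.

Working inward, I will take 100 µl samples into 900 µl of diluent, vortex for 30 seconds, shake for 10 minutes and vortex again. I will spot 20 µl triplicates from 10⁻² through 10⁻⁶ and read them in about five days. CFU/ml equals colonies/(0.02 × total dilution), counting that first tenfold step, so I expect about 20 colonies at 10⁻⁴ for the outer point.

An uninoculated dish will supply my blank, and extra distances will show how far the cells reach. Before suggesting that the cross reflects killing, I need live/dead staining and an outgrowth test in fresh medium.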